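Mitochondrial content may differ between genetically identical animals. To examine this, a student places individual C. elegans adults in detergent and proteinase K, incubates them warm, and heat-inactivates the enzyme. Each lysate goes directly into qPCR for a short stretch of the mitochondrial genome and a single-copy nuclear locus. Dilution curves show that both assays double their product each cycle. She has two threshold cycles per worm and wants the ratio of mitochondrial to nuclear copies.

The signal begins with whatever template survives lysis. Warm digestion can fragment RNA, so intact transcripts call for direct bead milling. Here both templates are short stretches of DNA, so the usual digestion is suitable.

Starting from N copies, c cycles produce N × 2^c copies. A reaction therefore reaches threshold amount T when N = T × 2^(−Ct). With equivalent thresholds, T cancels on division:

Mitochondrial copies per nuclear copy = 2^(nuclear Ct − mitochondrial Ct).

She can apply this formula to each worm and keep her preparation unchanged.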